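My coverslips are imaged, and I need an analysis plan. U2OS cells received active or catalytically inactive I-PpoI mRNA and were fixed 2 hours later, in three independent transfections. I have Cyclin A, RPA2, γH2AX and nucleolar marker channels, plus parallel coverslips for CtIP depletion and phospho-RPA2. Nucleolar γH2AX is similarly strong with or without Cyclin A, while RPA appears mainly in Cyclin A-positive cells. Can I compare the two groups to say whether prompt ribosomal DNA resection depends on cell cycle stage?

Yes, the straightforward comparison will answer that. A single fixation becomes misleading when cells have spent about 4 hours or more with the nuclease, because G1 cells then start accumulating RPA and the groups can look alike. Continued cutting is the suspected reason. You fixed at 2 hours, before that convergence, and both groups are already damaged, so proceed with the images you have.

1. Outline nuclei and nucleoli, and classify each cell as Cyclin A-positive (S/G2) or Cyclin A-negative (mostly G1). Apply the same settings across conditions.
2. Select damaged cells by nucleolar γH2AX. Record its intensity in each group to document that the cells lacking RPA were also cut.
3. Count RPA foci over the whole nucleolus and its border, preferably blind to condition. Include foci outside caps, and do not score a cap as resection unless it contains RPA.
4. Use the inactive-enzyme coverslips to choose the level above which a cell counts as positive.
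5. Within each group, divide the number of damaged cells that pass this level by the total number of damaged cells. Do this separately for each transfection.
6. Show the three pairs of fractions and give their mean difference with a confidence interval. The transfection is your unit of replication.
7. Score the parallel coverslips in the same way. Loss of signal after CtIP depletion, together with Ser4/Ser8 phosphorylation of RPA2 in undepleted cells, supports calling it resection.

If the counts bear out your impression and the controls behave, state that resection at ribosomal DNA is largely confined to S/G2 in these cells 2 hours after transfection. Keep the time in that sentence, since the result does not mean that G1 cells never resect, and restrict the claim to this locus and type of damage. You need no further fixation times for the question you asked.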